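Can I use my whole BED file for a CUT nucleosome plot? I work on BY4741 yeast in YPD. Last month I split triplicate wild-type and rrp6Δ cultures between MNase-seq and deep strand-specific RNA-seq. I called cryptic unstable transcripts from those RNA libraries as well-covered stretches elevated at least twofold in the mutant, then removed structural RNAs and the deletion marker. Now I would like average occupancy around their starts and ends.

A CUT list is made by removing Rrp6 and recording which RNAs build up, so it reflects the strain, medium and assay used. Trouble comes when someone borrows a list made under other conditions or with a less sensitive assay. Some entries may then show no stabilisation, and they can lend the average a chromatin feature of their own. Such a list needs retesting, with passing and failing entries plotted apart.

Your calls came from deep, replicated, stranded sequencing of the very cultures you digested. Every entry has already met the defining criterion, and applying it again would return the same file. Go ahead and use all of it.

Orient the transcripts by strand, take unscaled 500 bp windows centred on the starts and on the ends, and average normalised wild-type occupancy at each position. Show protein-coding genes and stable noncoding transcripts on the same axes. Should the 3′ curve be flat, write that there is no well-defined depleted region, since CUTs terminate at variable positions and RNA-seq locates their ends only approximately.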